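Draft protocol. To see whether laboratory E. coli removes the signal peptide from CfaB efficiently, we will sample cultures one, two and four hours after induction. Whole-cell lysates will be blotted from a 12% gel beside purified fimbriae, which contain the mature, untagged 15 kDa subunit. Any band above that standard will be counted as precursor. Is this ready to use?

Comments. The draft reads a small displacement as a molecular change, although the lanes also differ in everything surrounding the molecule. Surroundings can alter mobility and so imitate a change in size. Lysate can slow mature CfaB, moving it upward just as a retained signal peptide would, so you could report failed processing in cells that process it fully. Mark the mature position with purified protein in lysate from the first run.

1. Prepare lysate from an identically grown strain lacking CfaB, matching cell equivalents.
2. Add fimbriae to part of it before the sample buffer.
3. Run pure standard, spiked lysate, the time points and unspiked lysate together, judging heights against the spiked lane.
4. If unsure, spike the test lysate itself. One stronger band supports a lysate effect, while a persistent doublet suggests a real difference, such as incomplete processing.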